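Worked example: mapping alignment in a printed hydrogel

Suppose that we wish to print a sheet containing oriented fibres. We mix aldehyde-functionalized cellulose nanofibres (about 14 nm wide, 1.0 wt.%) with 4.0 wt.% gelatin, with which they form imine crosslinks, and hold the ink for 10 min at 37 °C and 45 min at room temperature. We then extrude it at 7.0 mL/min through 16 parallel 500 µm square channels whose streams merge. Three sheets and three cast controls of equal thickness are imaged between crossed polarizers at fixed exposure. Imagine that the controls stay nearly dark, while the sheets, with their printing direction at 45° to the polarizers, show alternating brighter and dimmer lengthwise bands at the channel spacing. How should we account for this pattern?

At fixed thickness, brightness depends on both the amount of birefringent material and its orientation. Could the bands simply be fibre-rich stripes? The fibres are tied into the gelatin by imine bonds before printing and travel at roughly 30 mm/s, leaving little freedom or time to segregate. Moreover, concentrated but randomly oriented fibres would still look dark.

Shear, however, varies strongly, from roughly several hundred per second at the channel walls to zero on each axis. The gel preserves this history after the streams merge.

The bands therefore map shear-induced alignment along the printing direction. Brighter bands mark well-aligned material that passed beside the dividing walls, and dimmer bands mark the less-aligned stream cores.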